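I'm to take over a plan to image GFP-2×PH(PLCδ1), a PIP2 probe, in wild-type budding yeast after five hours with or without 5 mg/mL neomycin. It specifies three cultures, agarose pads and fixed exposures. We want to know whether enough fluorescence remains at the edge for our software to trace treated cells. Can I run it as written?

Two molecules will be after one limited partner, so one could suppress the other's apparent effect. I'm reminded of excess oxygenase slowing a lysate assay, probably by monopolizing the helper proteins that working complexes need. Here the probe probably keeps neomycin off PIP2, so bright edges can persist while the drug is active.

That would mislead me if I were inferring anything about sequestration. But my question is whether the edges stay bright enough to trace, and I'll be observing exactly that. An outline preserved by competition is as usable as any other. I'll keep the wild-type strain, run the plan unchanged, and judge the software's tracings against the images.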